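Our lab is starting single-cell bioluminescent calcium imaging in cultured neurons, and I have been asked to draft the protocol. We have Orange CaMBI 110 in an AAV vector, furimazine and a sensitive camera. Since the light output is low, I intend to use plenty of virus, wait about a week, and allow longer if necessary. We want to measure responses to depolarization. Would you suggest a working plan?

The most important change is to aim for day 4 after transduction. Overexpressed Orange CaMBI 110 collects into puncta, which can be extensive by day 5. Affected neurons still fluoresce, but they produce little bioluminescence and do not respond. A week of expression could cost you many usable cells.

1. Book day 4, and stagger transductions so that each backup session has its own day 4 culture. This timing rests on limited qualitative evidence for synapsin-driven AAV9, added five days after plating at roughly 1.5 × 10¹² genome copies per 35 mm dish. Lower doses may move it later.
2. Establish your own window by counting punctate cells under high-magnification fluorescence every day from day 3. Record as soon as the signal is diffuse and a sister dish gives measurable bioluminescence that increases with potassium.
3. If the light is weak, look at the fluorescence before postponing. Faint, evenly filled cells may benefit from one more day. If you see puncta, start a fresh culture and image sooner, or try less virus.
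4. Mark punctate cells for exclusion before looking at any responses, even on day 4, and report their proportion. Keeping them would lower your average.
5. Improve the signal at the microscope. Use 100 µM furimazine, a high-aperture 40× objective, no emission filter, 2×2 binning and 2-second exposures. Record a baseline, and then raise potassium to about 30 mM.
6. Correct for substrate consumption. In short recordings, fit unstimulated frames to B(t) = (B₀ − P)exp(−kt) + P, which decays from B₀ to plateau P at rate k. Report L(t)/B(t) − 1, where L is background-subtracted luminescence.
7. Confirm that diffuse cells brighten while a calcium-insensitive luciferase control stays nearly flat. Expect modest changes, as the sensor's whole range may be only around threefold.

If you need a more flexible schedule, consider the indicator BRIC with its substrate, diphenylterazine.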